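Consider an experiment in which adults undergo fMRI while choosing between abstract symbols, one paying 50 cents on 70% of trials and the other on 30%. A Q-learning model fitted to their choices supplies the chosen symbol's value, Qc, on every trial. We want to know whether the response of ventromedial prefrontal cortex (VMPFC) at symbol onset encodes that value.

Suppose activity is y = aQc + bC + noise, where C is confidence in the choice and both predictors are z-scored. Regressing on Qc alone gives an expected slope of a + bρ, where ρ is their correlation. Confidence rises with Qc, so this slope can be positive even when a is zero.

Recovering a therefore requires measuring C. Collect a 50–100% rating after every choice, before feedback. Enter both predictors, z-scored within participant and run, in one GLM without orthogonalisation. Test a, b and a − b across participants. Only a reliable a supports value coding beyond confidence.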